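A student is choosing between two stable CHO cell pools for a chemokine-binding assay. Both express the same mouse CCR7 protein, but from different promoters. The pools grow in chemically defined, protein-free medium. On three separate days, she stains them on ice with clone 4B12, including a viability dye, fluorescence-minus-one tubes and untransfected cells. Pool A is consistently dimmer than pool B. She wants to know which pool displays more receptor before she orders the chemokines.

**1. Most people would simply compare background-subtracted fluorescence. Is that sound here?**

Yes. The comparison becomes unreliable when samples differ in their exposure to CCR7 ligands. CCL19 in particular can sit on the receptor and reduce 4B12 binding, so cells from chemokine-rich tissue may look dim with their surface receptor intact. These pools grow in protein-free medium, have received no chemokine, and share their flasks with no ligand-producing stromal or dendritic cells. Occupancy offers no explanation for the gap, and the ordinary reading stands.

**2. How should she complete the comparison?**

First, she should confirm that the antibody was titrated to saturation and that cell numbers and instrument settings matched. Next, she should gate live singlets and verify that untransfected cells stain near background. For each pool, she then subtracts the fluorescence-minus-one median from the stained median. She should also inspect the distributions, because a pool can be dim through having many nonexpressing cells. Finally, she calculates the ratio of B to A for each day and reports its average and spread. A ratio consistently above one supports more surface CCR7 on the typical cell in pool B.

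**3. What change to the experiment would call for an extra step?**

Suppose she later treats one pool with CCL19 and asks whether receptor has left the surface. She would then split treated and untreated samples, give one half of each a brief ice-cold acid wash and the other a mock wash, and neutralize and wash before staining. Recovery to the level of undamaged, acid-washed controls would point to masking. Support for this effect is narrow and reports conflict, so she should first check whether CCL19 loading on ice dims her own cells. Her present choice of pool requires none of this.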